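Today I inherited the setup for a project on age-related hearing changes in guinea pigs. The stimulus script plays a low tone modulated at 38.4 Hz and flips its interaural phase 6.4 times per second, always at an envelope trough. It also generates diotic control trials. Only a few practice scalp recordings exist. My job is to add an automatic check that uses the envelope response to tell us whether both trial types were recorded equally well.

First I should double the modulation rate to 76.8 Hz, leaving the flip rate alone. The flips evoke a response with harmonics, and the sixth currently falls right on my 38.4 Hz quality marker. In people, such harmonics may inflate a peak near 40 Hz, but have mostly faded near 80 Hz. I would have guessed that flipping lowers the peak, as isolated phase changes can, yet regular flipping tends to raise it a little. My software could end up blaming perfectly good control trials.

That expectation comes from limited human evidence, with the mechanism unproven, so I need to see where the harmonics fade in guinea pigs. I will interleave controls carrying equally large jumps in both ears together, cut five-second epochs of 32 flips, and average complex spectra before taking magnitudes.

Then I will plot the harmonic series for both conditions, watching 70.4 and 83.2 Hz. If dichotic peaks there rival the condition difference at 76.8 Hz, my check will use nonharmonic noise and rejection rates instead, and I will measure envelope encoding from the controls.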